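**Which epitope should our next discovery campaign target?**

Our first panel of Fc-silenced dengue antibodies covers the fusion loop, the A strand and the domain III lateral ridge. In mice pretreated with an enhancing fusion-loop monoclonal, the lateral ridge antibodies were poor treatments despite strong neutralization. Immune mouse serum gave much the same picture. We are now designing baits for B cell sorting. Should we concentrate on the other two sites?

**Best answer:** Hold off on the baits until you have tried human immune serum. Both of your enhancers can make useful antibodies look ineffective. Rescue probably depends partly on outcompeting whatever causes the enhancement, so your favored epitopes may reflect your reagents. Patients carry a different repertoire, and a biased bait would pass the error on to every new clone.

Collect sera from two or more donors recovered from a first infection with a serotype different from your challenge. Establish a mouse dose for each, since your present volume will not carry over. Then rerun the panel donor by donor, including an irrelevant Fc-silenced antibody, a proven protector and a nonimmune human serum group. Abandon an epitope only if its antibodies fail there.

For comparisons between sites, set neutralization and avidity aside. Use those same sera at peak enhancement on K562 cells and calculate (% infected with serum plus candidate) / (% infected with serum alone). Smaller values should accompany better survival, but plot the two to confirm it. The supporting data are sparse, and human serum might just set a lower bar.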